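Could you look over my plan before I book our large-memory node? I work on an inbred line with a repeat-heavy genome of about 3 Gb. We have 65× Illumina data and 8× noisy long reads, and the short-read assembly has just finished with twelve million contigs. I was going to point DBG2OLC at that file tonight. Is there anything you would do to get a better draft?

Yes, thin that file first. DBG2OLC matches long reads through shared contigs, so collapsed repeats create false links, while erroneous or tiny fragments add noise.

Make a scatterplot of contig depth versus length and find the level where the long contigs sit. Drop everything below about half that depth, above 1.5 times it, or under 300 bp.

Don't be alarmed if only a small minority survive. Your long reads retain the missing sequence, and the draft can gain both length and N50. That isn't guaranteed, so run the untouched file identically and compare, including BUSCO scores.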